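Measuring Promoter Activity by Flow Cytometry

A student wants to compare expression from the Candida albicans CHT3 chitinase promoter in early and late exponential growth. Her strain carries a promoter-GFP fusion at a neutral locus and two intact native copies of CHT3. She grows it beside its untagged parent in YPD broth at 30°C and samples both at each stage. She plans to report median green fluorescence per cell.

Fluorescence per event misrepresents fluorescence per cell when daughters fail to detach. That happens in YPD broth when both copies of CHT3 are deleted, and it is the reason for preparing such mutants on Winge agar. This student's strain retains both native copies. The reporter merely adds a copy of the promoter, so the chitinase is still made and ordinary broth culture is appropriate.

She should proceed with her YPD samples. After washing and resuspending them in PBS, she takes the usual brief look under the microscope and acquires all samples at the same instrument settings. She selects singlets using area against width, first for forward scatter and then for side scatter. At each time point, she subtracts the untagged parent's median fluorescence from the reporter's median, and she repeats the experiment with independent cultures.

The corrected medians can be compared as planned, bearing in mind that stable GFP lags behind changes in transcription. Moving the cells to plates would only remove the broth growth stages that she set out to examine.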